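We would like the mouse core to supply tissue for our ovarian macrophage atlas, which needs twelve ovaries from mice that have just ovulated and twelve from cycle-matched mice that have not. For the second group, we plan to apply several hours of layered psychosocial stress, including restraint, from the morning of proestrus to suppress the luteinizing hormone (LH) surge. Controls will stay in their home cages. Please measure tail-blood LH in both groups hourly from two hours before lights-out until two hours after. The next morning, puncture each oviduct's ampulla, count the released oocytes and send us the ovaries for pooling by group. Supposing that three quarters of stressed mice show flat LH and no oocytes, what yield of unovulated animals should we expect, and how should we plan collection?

On its face, three quarters means six unovulated mice from eight, giving twelve ovaries if we take both. But let's see whether a mouse could show flat LH and an empty ampulla and still have ovulated.

Restraint drives the adrenals, which release progesterone along with corticosterone. I know from rodent physiology that progesterone after oestrogen priming can advance the surge, and on proestrus morning these mice are primed. So stress might trigger an early surge in some animals, finished before our first bleed.

Wouldn't the oocyte count catch that? Ovulation follows the surge by roughly twelve hours, so those eggs would be released in the evening and be half a day old or more at dissection. Many should still be in the ampulla, but older eggs shed their cumulus and move down the oviduct, where a puncture misses them. The same shift in timing could therefore fool both tests. That would put young corpora lutea, which recruit macrophages, into the unovulated pool, and we couldn't take them out again.

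What about a delayed surge? A modest delay should leave fresh, obvious cumulus masses by morning, so those mice exclude themselves. Tail bleeding could also stress the controls, but their oocyte counts will show whether they ovulated, so at worst we lose an animal or two. The early surge is the one that worries me, although I can't say how often it happens, and suppression may well be real in most mice.

So I'd treat 75 percent as a ceiling on yield, with a real risk that the true figure is much lower. Let's start with eight stressed mice and eight controls, keeping each animal's ovaries separate and cold. Before pooling, flush the whole oviduct of every apparent non-ovulator and inspect its ovaries under the dissecting microscope for rupture points or fresh corpora lutea. Only mice with no eggs anywhere and large, intact follicles go into the unovulated pool, and the fraction that passes tells us how many more to book.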